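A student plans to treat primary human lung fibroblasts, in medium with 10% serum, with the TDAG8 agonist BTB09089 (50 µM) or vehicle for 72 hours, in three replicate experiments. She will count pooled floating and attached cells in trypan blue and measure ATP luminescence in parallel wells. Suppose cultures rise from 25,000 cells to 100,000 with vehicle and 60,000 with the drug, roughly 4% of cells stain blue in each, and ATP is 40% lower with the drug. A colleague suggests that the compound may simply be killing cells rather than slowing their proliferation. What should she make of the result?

A lower final count can reflect fewer divisions or more deaths, so the question is whether there are enough dead cells to explain the gap. Vehicle cultures increase fourfold, which is two doublings at about 36 hours each. Treated cultures increase 2.4-fold, which is about 1.3 doublings at roughly 57 hours each.

If treated cells divided at the normal rate, roughly 15% of them would have to die each day to produce that shortfall. Dead fibroblasts usually detach, and counting only attached cells could hide such a loss, but she is collecting the floating cells too. Apoptotic cells initially exclude trypan blue, yet in culture they go on to lose membrane integrity, so sustained killing over three days should raise the blue fraction clearly. Instead it is 4% in both groups, or about 2,400 cells with the drug and 4,000 with vehicle. For killing to be the main explanation, almost all the extra dead cells would have to disintegrate before counting, and nothing here points to that.

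The ATP result agrees with the counts. A 40% lower signal from 40% fewer cells means that ATP per cell is essentially unchanged. ATP alone would not distinguish death from slower division, but it confirms the size of the effect and gives no sign that the remaining cells are energetically failing.

Provided the three experiments agree, she should conclude that 50 µM BTB09089 slows the proliferation of these fibroblasts, leaving 40% fewer cells at 72 hours without a detectable loss of viability. The results do not support simple killing as the explanation.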